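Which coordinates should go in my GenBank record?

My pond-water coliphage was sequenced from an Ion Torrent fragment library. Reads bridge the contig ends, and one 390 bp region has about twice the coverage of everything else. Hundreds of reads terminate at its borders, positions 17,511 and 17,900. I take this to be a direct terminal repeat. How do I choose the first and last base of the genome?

Most people would pick the two tallest read-edge peaks, see that they match the coverage steps, and submit. That check is weaker than it looks. Both signals come from the same fragments, so a library lacking the genome's tip displaces them equally.

With Ion Torrent, one end can be right while the other is around 75 bp too far in, which is a sizeable part of your repeat. That number rests on little evidence, so use it neither as a correction nor as a limit.

Test both ends by run-off Sanger sequencing. Design two primers within the repeat, each pointing outward and sitting 150–250 bp from its candidate end. Use DNA from purified particles as the template, and read well past the peaks. Look for the trace dropping to about half height with an added, untemplated A. The preceding base is the real end. Recalculate the repeat from those two bases.

Until then, label 17,511 and 17,900 approximate, say that either might extend roughly 75 bp outward, and give 390 bp as a likely minimum.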